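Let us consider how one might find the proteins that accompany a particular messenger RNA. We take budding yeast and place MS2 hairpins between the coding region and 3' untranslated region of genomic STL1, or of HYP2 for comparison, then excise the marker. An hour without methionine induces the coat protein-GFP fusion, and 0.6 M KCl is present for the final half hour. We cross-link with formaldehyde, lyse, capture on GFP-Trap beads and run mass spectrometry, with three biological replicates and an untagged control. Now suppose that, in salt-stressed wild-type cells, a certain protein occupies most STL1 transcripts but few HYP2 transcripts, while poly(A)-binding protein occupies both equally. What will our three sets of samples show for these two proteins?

Let's put the timings side by side. Salt induces STL1 within roughly 10–30 minutes, so we should harvest while it is plentiful. The coat protein has an hour to accumulate and binds without waiting for GFP to mature. With roughly tens of transcripts per cell and a dozen or so hairpins each, we need hundreds to a few thousand coat proteins, which an induced promoter should supply. Free fusion protein will share the beads, but mainly costs us yield.

Could the hairpins misrepresent the transcripts? They can alter decay and leave 3' fragments, but we retain the native promoters, coding regions and untranslated regions, and both messages carry the same insertion. Erasing a most-versus-few difference would require a large, selective disruption, which we have no particular reason to expect.

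HYP2 may also be more abundant, perhaps by a fewfold. That could narrow the raw difference, so we should compare proteins relative to captured RNA or poly(A)-binding protein.

We therefore expect the selective protein to be clearly enriched with STL1, weak or near background with HYP2, and at background in the untagged control. Poly(A)-binding protein should be enriched in both tagged samples, at similar levels per captured transcript.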